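Skimming a drug screen on white blood cells transformed by Theileria, I would have taken normal cell growth to mean an untouched parasite. Yet a compound can lower parasite numbers as much as the reference drug while the cells keep dividing, possibly because the survivors suffice to drive them.

Fungal mating assays invite a similar mistake. Colonies carrying both parents' drug resistances are counted as cell fusions, but a fused cell must also grow. In some species, mutants that cannot merge their nuclei fuse normally and give few colonies, probably because the products stall or die.

Both tests demand a second event, and blame the first when it fails. Now to my knockout.

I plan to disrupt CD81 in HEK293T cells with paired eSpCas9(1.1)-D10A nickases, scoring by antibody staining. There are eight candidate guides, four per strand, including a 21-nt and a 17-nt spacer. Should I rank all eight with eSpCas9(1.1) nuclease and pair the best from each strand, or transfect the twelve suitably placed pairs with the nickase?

The first route examines each guide on more than its eventual job, and such tests reject candidates that could have done the work. Nicking corresponds to parasite loss or cell fusion, and a double-strand break to host arrest or a colony. The nuclease needs both its HNH and RuvC domains, whereas D10A uses only HNH, so poor RuvC cutting may not matter. A strong partner may also compensate. Whatever the cause, guides that are weak with this nuclease can pair well, and I could discard half of my best pair.

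I'll take the second route, keeping both odd-length spacers. Each pair gets three independent transfections, with non-targeting and single-guide controls at equal total DNA. I'll subtract background from day 10 knockout and divide by the day 3 transfected fraction. A guide goes only if all its pairs are clearly beaten.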